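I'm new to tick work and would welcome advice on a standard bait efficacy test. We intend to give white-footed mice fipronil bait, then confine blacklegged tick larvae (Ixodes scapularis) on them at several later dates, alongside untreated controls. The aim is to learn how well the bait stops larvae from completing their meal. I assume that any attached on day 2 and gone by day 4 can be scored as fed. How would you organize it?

Score a larva as fed only when you have collected it replete. Disappearance undercounts feeding in both groups, but more severely on baited mice. As protection wears off, your efficacy would run some 10 to 15 percentage points high, and you could announce complete control with ticks still getting full meals.

Organize each date like this:

1. Allot about ten baited and ten control mice, and give each 40 larvae.
2. Keep each animal over a water moat of its own.
3. Search the moats twice a day through day 4, extending the searches as long as live larvae are feeding.
4. Total the replete larvae for each mouse, and show those totals in your report, because all the survivors may come from one host.

Don't expect the numbers to add up to 40, as more than a third of the larvae will go unaccounted for. Average the replete totals to get C for controls and T for baited mice, and give 100 × (C − T) / C as that date's efficacy.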